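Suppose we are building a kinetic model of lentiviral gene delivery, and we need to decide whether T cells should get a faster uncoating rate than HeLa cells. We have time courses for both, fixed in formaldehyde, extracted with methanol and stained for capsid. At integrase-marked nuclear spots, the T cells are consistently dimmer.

You would probably fit two rates, and you could be modeling antibody access. CPSF6 hides nuclear capsids. Methanol alone overcomes that in HeLa, but SupT1 and primary CD4+ T cells also need PF74 before fixation, at 15 µM for two hours, or less if that proves enough. So repeat with both treatments before fitting, and validate every cell type, even macrophages. Count nuclear spots against DMSO in case some disappear. And since PF74 can open capsids, expose DNA and move complexes out of speckles, get those model inputs from untreated cells.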